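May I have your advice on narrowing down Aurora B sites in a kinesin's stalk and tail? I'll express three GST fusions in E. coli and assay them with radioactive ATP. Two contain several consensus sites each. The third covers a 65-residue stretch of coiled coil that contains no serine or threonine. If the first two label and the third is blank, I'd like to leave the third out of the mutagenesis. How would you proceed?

A band appears in this assay when Aurora B transfers radioactive phosphate to a serine or threonine. A blank lane can arise because there is no such residue, but it can also occur with a fragment that has potential sites. In one kinesin fragment pair, the longer version is negative while a shorter piece labels well. That is why a negative fragment with predicted sites normally earns a second assay beside a shorter piece.

Your third stretch has no serine or threonine. Shortening it cannot supply one, so your reading of the blank lane is right.

1. Assay the three fusions at matched loading, using Aurora B with INCENP. Include a known substrate to show that the enzyme works, and folded full-length protein if it is available.

2. Run kinase-dead, GST-only and no-substrate controls. Aurora B phosphorylates itself and the tag has serines and threonines of its own, so accept only bands that are absent from these lanes.

3. If the results are as you suppose, record the coiled-coil stretch as having no acceptor residue for this kinase. It needs no further constructs.

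4. Identify the labeled residues in the other two fusions by alanine substitution or mass spectrometry. Follow up both even if one is much fainter, because intensity alone is a poor basis for choosing sites.

5. Seek evidence for those phosphorylations in native protein before describing them as real sites.

6. To test function, compare alanine and glutamate versions with wild type for rescue of a null mutant. If both mutants are expressed and fail while wild type rescues, the residue is important, though its phosphorylation remains a separate question.

Leave the third stretch out of the mutagenesis as planned, and put your effort into the two fragments that label.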